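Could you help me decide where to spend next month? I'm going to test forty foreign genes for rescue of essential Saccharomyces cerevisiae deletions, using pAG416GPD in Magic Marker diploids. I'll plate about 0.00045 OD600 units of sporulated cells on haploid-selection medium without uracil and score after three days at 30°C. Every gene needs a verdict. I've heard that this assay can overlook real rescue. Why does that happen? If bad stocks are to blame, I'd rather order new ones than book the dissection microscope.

Nobody knows why. Faulty stocks are one possibility, as are light plating and short incubation. Background colonies might also conceal weak rescue, although that would not readily explain why even yeast's own genes get missed. You therefore can't count on new stocks, and you should book the microscope. Plating can lose about a third of real rescues, including partial ones, and tetrads from the ordinary heterozygous deletion strain recover them.

Labs differ in what they find, so begin with a few of your plating negatives. Replate them beside empty-vector and native-gene controls, under your standard conditions and also with more cells and longer incubation. Dissect in parallel as follows.

1. Transform the ordinary heterozygote separately with the construct, empty vector and the native gene.
2. Grow the transformants overnight without uracil, wash twice with water, and sporulate for five days in 2% potassium acetate at 1–1.5 OD600 units per mL.
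3. Dissect on nonselective medium so that wild-type spores also grow, and keep the plates about a week. Empty vector should leave at most two survivors per tetrad, while rescue gives some tetrads with three or four.
4. Replica-plate onto YPD with G418 and onto 5-FOA. A rescued spore resists G418, so it carries the deletion, and fails on 5-FOA, so it needs the plasmid. Count it even if it is tiny or only a third survivor.
5. Call rescue partial if those colonies are consistently smaller than the ones rescued by the native gene. Call a negative only if both controls behave and plenty of wild-type spores inherit the construct, shown by growth without uracil, while no deletion spore is rescued.

If standard or adjusted plating matches the tetrads and the native controls pass, screen that way and dissect the important negatives. Otherwise, spend the month dissecting every negative.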